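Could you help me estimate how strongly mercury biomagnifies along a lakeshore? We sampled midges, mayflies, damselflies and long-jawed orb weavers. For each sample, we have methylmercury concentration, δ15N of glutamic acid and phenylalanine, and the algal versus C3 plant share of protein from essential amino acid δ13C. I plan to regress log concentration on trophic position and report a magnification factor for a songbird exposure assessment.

Your slope depends on placing the orb weavers correctly. Spiders apparently raise the glutamic acid minus phenylalanine difference (D) by just 1.9‰, against the usual 7.6‰. Conventional calculations put them about 0.75 too low, which distorts the regression because the insects stay where they belong.

1. From each sample's algal fraction f, obtain β = 3.4f − 8.4(1 − f).
2. For spiders, use TP = 2 + (D − β − 1.89) / 7.64, which counts their own step separately.
3. For all insects, including damselflies, use TP = 1 + (D − β) / 7.64.
4. Regress log10 concentration on TP. With slope b, the magnification factor is 10^b.
5. Refit repeatedly while varying f, the measurements and the constants within their errors. Draw one spider enrichment per run (1.89‰, SD 1.39‰), since it moves all spiders together.

That enrichment is provisional, especially for web builders. Before reporting the factor, confirm that your orb weavers lie roughly one level above the diet-weighted mean of their prey.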